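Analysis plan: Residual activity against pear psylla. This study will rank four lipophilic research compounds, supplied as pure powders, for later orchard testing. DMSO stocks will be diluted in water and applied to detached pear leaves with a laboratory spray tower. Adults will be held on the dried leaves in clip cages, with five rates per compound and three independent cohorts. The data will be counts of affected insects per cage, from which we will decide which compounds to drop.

The primary analysis will use sprays containing 0.01% Tween-80 and 0.1% DMSO at every rate, including zero. Sprays lacking surfactant can leave a potent compound apparently inactive on a waxy leaf, so a ranking based on them could mostly reflect delivery.

Intoxicated and dead insects will be tallied separately at 24, 48 and 72 hours. No compound will be rejected on the first reading, because residual kill can take two days. Runs will be repeated if vehicle mortality reaches 10%. The treated proportion dead, T, will be adjusted for the control proportion, C, as (T − C)/(1 − C). Each fitted potency will be reported with its vehicle and scoring time.

Evidence for this surfactant level covers few compounds and species, so we will also spray matched rates without Tween-80 and assess them against their own blank. A compound active only with surfactant will be retained and classed as limited by formulation. A compound inactive in both arms will be classed as unresolved. Only that second outcome will prompt higher rates, alternative solvents or different adjuvants.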